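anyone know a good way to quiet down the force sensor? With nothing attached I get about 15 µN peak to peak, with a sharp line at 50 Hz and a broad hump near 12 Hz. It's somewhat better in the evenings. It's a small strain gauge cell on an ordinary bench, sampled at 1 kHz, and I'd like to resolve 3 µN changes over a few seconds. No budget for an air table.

Low-pass filter at about 1 Hz, or average in half-second blocks. Your signal is slow, so this removes nearly all of both features and should put 3 µN within reach. Blocks in multiples of 20 ms cancel 50 Hz.

The line is mains pickup, so use shielded twisted leads, ground the shield at the amplifier only and move power supplies away. The hump is probably building vibration exciting a bench or sensor resonance, given the quieter evenings. Tap the bench and see whether it grows. If so, try a paving slab on a barely inflated inner tube.

After filtering, drift will probably dominate, so box the sensor against draughts and warm it up for thirty minutes. Check with a 1 mg weight, which should give a clear 9.8 µN step.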